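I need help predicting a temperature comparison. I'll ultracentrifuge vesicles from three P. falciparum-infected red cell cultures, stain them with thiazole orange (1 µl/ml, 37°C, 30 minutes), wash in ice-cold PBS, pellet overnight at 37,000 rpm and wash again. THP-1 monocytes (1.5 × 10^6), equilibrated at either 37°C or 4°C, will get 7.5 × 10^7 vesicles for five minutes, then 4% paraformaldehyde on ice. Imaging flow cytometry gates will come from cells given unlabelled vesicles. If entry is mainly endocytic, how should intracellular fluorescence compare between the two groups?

Thiazole orange fluoresces strongly when bound to nucleic acid and very weakly when free in solution. The image therefore reports where bound dye is, which initially means vesicle RNA and DNA. Endocytosis proceeds within minutes at 37°C and nearly stops at 4°C, although vesicles can still attach to cold cells.

Autofluorescence could contribute to that signal, but it would have to differ substantially between temperatures to imitate uptake. A five-minute exposure followed by identical fixation gives little reason for that, and cells given unlabelled vesicles already set this background.

Dye carried through the preparation is not covered by those gates. Aggregates could pellet with the vesicles and be ingested, while free dye could cross the membrane and stain the monocytes' own nucleic acids. To change the answer, either would have to rival the vesicle signal after repeated washing. Thiazole orange is a small cation used at high dilution, and is much less prone to forming persistent particles than long-chain membrane dyes. Washing should also remove most free dye, leaving a modest background from leakage. If there were no vesicle entry, the expected picture would be near-background cells with some surface spots, or faint diffuse and nuclear staining at both temperatures. A dye-only preparation taken through the same spins would show how much carryover remains.

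If entry is mainly endocytic, intracellular fluorescence should be clearly higher at 37°C, with more cells above the gate and signal concentrated in cytoplasmic spots. At 4°C it should remain near the unlabelled-vesicle background, with any residual signal mostly at the cell rim, which an eroded interior mask will largely exclude. With only 50 vesicles offered per cell for five minutes, the warm signal may be modest, so the direction is predictable but the fold difference is not.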